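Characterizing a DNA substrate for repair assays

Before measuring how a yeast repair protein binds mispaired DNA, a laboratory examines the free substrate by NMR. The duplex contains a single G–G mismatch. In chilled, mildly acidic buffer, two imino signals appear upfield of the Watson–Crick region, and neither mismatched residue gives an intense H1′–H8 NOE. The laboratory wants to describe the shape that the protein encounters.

Take an exchanging syn–anti/anti–syn Hoogsteen pair as the working model, with the anti imino bonded and the syn imino exposed. Assigning both bases as anti is unsafe because exchange can broaden the normally intense syn NOE. To test the model, substitute N1-methyl-2′-deoxyguanosine for one partner, trapping one orientation, and record an aromatic carbon–proton spectrum. A C8 about 4 ppm downfield of helical anti values indicates syn. Few duplexes have been tested this way, so verify that the exposed imino disappears while the others scarcely shift. Otherwise, the analogue may misrepresent the substrate.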